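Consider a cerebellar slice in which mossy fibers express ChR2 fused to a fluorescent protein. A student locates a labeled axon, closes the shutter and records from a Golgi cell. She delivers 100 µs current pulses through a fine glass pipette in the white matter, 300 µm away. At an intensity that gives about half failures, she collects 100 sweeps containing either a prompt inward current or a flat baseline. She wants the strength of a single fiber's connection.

Ordinary minimal stimulation is appropriate here. Threshold responses become suspect when a brief light pulse falls directly on an opsin-expressing terminal. Weak photocurrent is thought to depolarize the terminal slowly, giving late, miniature-sized events, so amplitude must then be measured on the plateau of an energy series. Reports of that effect are mixed, and anyone flashing terminals should test for it by varying the energy.

This student's stimulus, however, is electrical. Whenever the axon reaches threshold, a fully formed spike travels into a resting terminal. The unilluminated ChR2 plays no part in triggering release.

She should therefore proceed in the standard way. She confirms that responses appear abruptly as current rises, that latency is short and consistent, and that a modest increase in intensity leaves success amplitude unchanged. A jump in amplitude would suggest a second axon and call for repositioning the pipette. She then separates successes from failures against the baseline noise and reports the mean success as the unitary amplitude, noting that the failures include trials in which the axon never fired.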